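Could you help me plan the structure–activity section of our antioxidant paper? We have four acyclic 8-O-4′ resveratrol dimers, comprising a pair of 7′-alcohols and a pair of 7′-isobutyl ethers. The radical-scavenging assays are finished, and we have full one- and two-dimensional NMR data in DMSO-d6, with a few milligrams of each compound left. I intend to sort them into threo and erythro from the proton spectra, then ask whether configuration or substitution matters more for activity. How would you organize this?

Secure the labels first, because swapping them within a pair would invert your conclusion about configuration. Your proton spectra cannot supply them. In DMSO-d6, both alcohols should have J(7′,8′) a little above 6 Hz, the ethers are just as indistinguishable, and ROE does not help.

Start by finding C-7′ and C-8′ in the HSQC and HMBC spectra, since these signals trade order between alcohols and ethers. Using identically recorded carbon spectra, compare alcohol with alcohol and ether with ether. The member with both shifts higher by roughly 0.5–1 ppm is provisionally threo.

Next, put your leftover alcohols in acetone-d6 and measure their H-8′ doublets. The proposed threo compound should show about 7.0 Hz and its partner about 5.8 Hz. Support for this check is thin, and it has not been established for ethers.

Only then compare activity within each pair for the effect of configuration, and between matching configurations for the effect of substitution. If shifts and couplings conflict, present those conclusions as tentative. In either case, claim only relative configurations.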